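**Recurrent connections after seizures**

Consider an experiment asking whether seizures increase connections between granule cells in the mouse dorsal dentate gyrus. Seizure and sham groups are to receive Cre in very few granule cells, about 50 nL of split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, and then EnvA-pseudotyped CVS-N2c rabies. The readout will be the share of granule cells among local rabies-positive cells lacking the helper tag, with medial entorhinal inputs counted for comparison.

The absence of a tag does not prove that a cell is presynaptic. Under these conditions, up to about 20 cells near the injection become labelled without Cre and show no clear tag staining. Any granule cells among them would be mistaken for recurrent partners.

Prepare a few no-Cre mice with the same virus lots, doses and survival time. Include both seizure and sham animals, since it is unknown whether seizures alter the background. With B as the highest local control count, calculate:

Adjusted share = (granule cells − B) / (local total − B).

For 34 granule cells among 58, with B equal to 18, the share drops from 59% to 40%. This tests a conclusion conservatively, but has not been shown to measure true connectivity. Local totals of B or fewer are indistinguishable from background.

Medial entorhinal cortex remains free of this labelling, so its counts need no correction, although its cells should be checked for the tag to exclude remote starters. Conclude that seizures increase recurrent input only if the seizure group's adjusted share still exceeds the sham share.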